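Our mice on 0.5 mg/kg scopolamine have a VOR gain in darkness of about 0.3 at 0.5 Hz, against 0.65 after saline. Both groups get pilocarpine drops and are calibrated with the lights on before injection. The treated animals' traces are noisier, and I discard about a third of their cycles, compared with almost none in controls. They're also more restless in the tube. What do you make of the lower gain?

I suspect a real drop mixed with a tracking artefact. Scopolamine blocks the muscarinic receptors that pilocarpine acts on, so the treated pupils probably reopen in darkness. Your lost cycles fit that, and I wouldn't report 0.3 yet.

I'd consider these causes:

1. The pupil is too large to measure properly. Clipping by the lids can shrink its apparent movement, and your calibration came from a smaller pupil. Use an ellipse fit that ignores hidden edges, and calibrate after dosing across several pupil sizes.
2. Scopolamine really lowers the gain. This could explain much of your difference, although agitated mice make simple drowsiness unlikely.
3. Restlessness is contaminating the traces. Struggling adds quick phases, squinting and sometimes head slip, all of which can distort the fit. Check the headpost, habituate for three days, and fit only desaccaded velocity from quiet periods.

The quickest check is in your existing recordings. Compare pupil diameter at calibration and during testing, watch some rejected cycles, and plot gain against diameter within each mouse. If gain falls as the pupil grows or meets the lid, suspect tracking. If it falls only around struggling, suspect movement.

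If the pupils are large, add brimonidine 0.2 percent/timolol 0.5 percent (Combigan) in every session, including saline controls. Brimonidine weakens the dilator by reducing noradrenaline release. Try 1 to 2 microlitres at injection and pilocarpine five minutes later, wick away the excess, and wait 15 minutes. It may not suffice at your dose, so pilot it in darkness. Brimonidine can also sedate, so compare control gains with and without it.

Next, give three or four undrugged mice 0.5 to 1 percent tropicamide in place of pilocarpine, keeping your usual calibration from beforehand. A gain near 0.3 would show that dilation alone can produce your result. For the next cohort, add methylscopolamine at an equimolar dose, since it affects the iris but enters the brain poorly. A deficit with scopolamine alone, at matched pupil sizes, would support a central action.

Stronger pilocarpine or physostigmine is an unreliable rescue, because both work through the blocked receptors and can be absorbed systemically. If the pupil stays too large, try 0.1 to 0.3 mg/kg scopolamine, or switch to a small implanted eye magnet and sensor, calibrated before dosing, which makes pupil size irrelevant.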